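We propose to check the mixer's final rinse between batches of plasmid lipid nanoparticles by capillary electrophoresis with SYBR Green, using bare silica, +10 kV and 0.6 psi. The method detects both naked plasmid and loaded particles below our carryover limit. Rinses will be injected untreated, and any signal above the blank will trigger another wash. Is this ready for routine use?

Sensitivity would be most reviewers' objection, but you already detect both materials below the required limit.

I did consider that two related species share one stain and one separation. When such species migrate together, their signals merge and either can be mistaken for the other. That will happen here if both are present: unlike free mRNA, free plasmid overlaps the particles at normal polarity. An encapsulation measurement would therefore need suppressed electroosmotic flow and about −10 kV.

For the overlap to mislead, though, the decision must depend on which species produced the signal. Yours does not. Free plasmid, particles or a mixture all mean another wash, and merging peaks cannot turn them into a blank. I support the plan as written: run at +10 kV and 0.6 psi, compare with the blank, and rewash whenever there is signal.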